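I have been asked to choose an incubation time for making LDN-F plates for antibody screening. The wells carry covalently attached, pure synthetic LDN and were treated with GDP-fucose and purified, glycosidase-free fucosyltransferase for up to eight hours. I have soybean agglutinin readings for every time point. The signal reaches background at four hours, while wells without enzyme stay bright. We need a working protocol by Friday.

Could the signal be falling because GalNAc is missing? That happens in plants, where hybrid FucT9a yields substantial fucosylated terminal GlcNAc, yet silences the lectin just as the better LDN-F producers FucTD and FucTE do. It requires unextended GlcNAc or something that removes GalNAc. My wells have neither, since every acceptor starts as LDN and the reaction contains no glycosidase. Signal loss therefore reflects fucosylation. I will subtract background, normalize to the wells without enzyme, and choose the start of the plateau as usual. Four hours goes into the protocol.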